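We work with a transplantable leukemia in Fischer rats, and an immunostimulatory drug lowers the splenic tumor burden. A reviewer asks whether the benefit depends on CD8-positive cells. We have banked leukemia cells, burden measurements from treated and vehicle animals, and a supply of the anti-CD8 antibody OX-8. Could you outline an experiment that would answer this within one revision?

The standard answer is to inject OX-8 and see whether the drug stops working, but that assumes the antibody touches only host cells. Your leukemia could express CD8, whatever its recorded lineage. OX-8 might then suppress it directly and make the drug seem effective without CD8 cells.

Begin by staining the banked cells and leukemia freshly recovered from untreated rats with OX-8. Block Fc receptors, exclude dead cells and host lymphocytes, and include an isotype and normal splenocytes.

If either sample is positive, use a CD8-knockout leukemia, provided you can show that it grows, responds to the drug and has lost any direct antibody sensitivity. CD8-deficient hosts are another option if available, although their priming also differs. Should neither fit your deadline, tell the reviewer that the question remains open.

If both are negative, cross drug or vehicle with OX-8 or isotype and verify depletion. Calculate benefit as vehicle minus drug mean log burden, then subtract benefit under OX-8 from benefit under isotype. Depleted vehicle rats must still carry readily measurable disease.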